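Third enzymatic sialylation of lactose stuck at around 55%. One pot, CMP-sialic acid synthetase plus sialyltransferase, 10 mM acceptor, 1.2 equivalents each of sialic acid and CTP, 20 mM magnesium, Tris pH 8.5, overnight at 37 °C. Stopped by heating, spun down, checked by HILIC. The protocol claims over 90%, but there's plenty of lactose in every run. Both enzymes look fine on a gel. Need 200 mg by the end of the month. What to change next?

Shorten the reaction first. My best bet is that the yield peaks early and falls overnight, especially if you use Pasteurella multocida PmST1, which both hydrolyzes the donor and removes sialic acid from the product.

Run 100 µL reactions, sampling at 15 and 30 minutes, 1, 2 and 4 hours, and overnight. Quench with an equal volume of cold ethanol, and measure the final pH. The pattern should separate these causes:

1. If product rises and then falls, the transferase is degrading it. Stop at the peak, and try fivefold less transferase to widen the window. The PmST1 M144D variant greatly reduces both side reactions.

2. If product plateaus and CTP is gone, you are short of donor, since 1.2 equivalents leaves little allowance for hydrolysis. Use 1.5 equivalents of sialic acid and 2 of fresh CTP, added in two portions.

3. If the pH has fallen below about 7.5, acid released by the reaction is slowing the synthetase and favoring product cleavage. Use 100 to 200 mM Tris, neutralize the sialic acid and CTP stocks, and hold pH 8.5 at 37 °C.

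4. If CTP remains at the correct pH, check enzyme activity, which a gel cannot show. Test the synthetase alone and the transferase with authentic CMP-sialic acid, and replace whichever fails. If both work and a precipitate forms, add inorganic pyrophosphatase and another 10 mM magnesium.

Run the extra CTP and stronger buffer conditions alongside the time course to save days. If neither helps, make the donor first, then add lactose, transferase and alkaline phosphatase to remove inhibitory CMP. Keep phosphatase out of the first stage because it destroys CTP.

Your deadline is achievable even at 55%. A 100 mL reaction should contain about 350 mg of sialyllactose, enough at 60% recovery. Quench with cold ethanol, spin, concentrate below 35 °C, remove lactose by anion exchange, and desalt on Bio-Gel P-2.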